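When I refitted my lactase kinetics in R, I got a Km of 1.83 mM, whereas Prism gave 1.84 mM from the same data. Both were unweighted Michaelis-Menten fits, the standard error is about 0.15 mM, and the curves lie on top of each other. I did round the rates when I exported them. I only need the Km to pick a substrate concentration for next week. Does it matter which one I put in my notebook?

No, either is fine. The 0.01 mM difference is one fifteenth of your standard error, and rounding the exported rates could easily account for it. I'd write "Km = 1.84 ± 0.15 mM (SE), unweighted Michaelis-Menten fit in Prism; R gave 1.83 mM using rounded rates" and plan around 1.8 mM. There is no need to refit.

Next week's substrate concentration depends on what you want to measure:

- For testing inhibitors, use about 2 mM. This gives roughly half of Vmax and keeps the assay sensitive to competitive inhibition.
- For routine activity measurements, use about 18 to 20 mM if solubility allows. This gives roughly 90% of Vmax, so small substrate pipetting errors barely matter. If that is beyond the range you tested, check that the rate doesn't fall there, or use 10 mM for about 85%.
- For another Km measurement, use about eight concentrations from 0.3 to 15 mM, so that you cover both sides of the curve.

Keep the substrate, buffer, pH and temperature the same as in this experiment, since they can shift Km far more than the software did. Choose an enzyme amount and reaction time that consume less than about 10% of the substrate, and you'll be measuring good initial rates.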